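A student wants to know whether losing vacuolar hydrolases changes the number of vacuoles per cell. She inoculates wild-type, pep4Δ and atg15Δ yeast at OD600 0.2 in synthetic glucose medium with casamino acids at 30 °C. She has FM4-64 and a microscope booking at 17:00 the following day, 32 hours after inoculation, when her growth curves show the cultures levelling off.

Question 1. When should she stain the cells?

She should give wild type about 3 hours of chase, staining just before 14:00, and determine each mutant's chase beforehand. Dye moves to the vacuole so slowly in early stationary phase that the 30 minutes used for growing cultures would leave much of it in transit. She should pulse with 2 µM dye for 5 minutes, using each culture's cell-free spent medium for staining, washing and chasing.

Question 2. Why might staining all three strains together mislead her?

Both mutants deliver dye more slowly than wild type and often still show surface signal and puncta at 3 hours. She could count those puncta as extra vacuoles.

Question 3. How should she set the mutants' schedules?

She should try 3, 4 and 5 hours, scoring rims and residual signal, and keep the shortest chase that reliably agrees with transmitted light. A 5-hour chase would start at noon, alongside an additional wild-type control. Longer chases are unproven, so if labelling stays incomplete she should count vacuoles by transmitted light and state the fraction of cells affected.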